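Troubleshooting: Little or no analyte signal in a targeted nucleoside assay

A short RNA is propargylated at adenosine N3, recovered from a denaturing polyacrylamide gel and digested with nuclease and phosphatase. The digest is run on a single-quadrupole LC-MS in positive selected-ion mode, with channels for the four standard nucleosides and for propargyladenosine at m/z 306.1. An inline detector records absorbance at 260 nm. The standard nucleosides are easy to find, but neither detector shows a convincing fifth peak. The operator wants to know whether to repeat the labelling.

The likely cause is that the instrument is monitoring a form that did not survive purification. An N3 alkyl group exposes C2 to attack by water, which opens the ring to a formamide. With propargyl, this goes on to lose its formyl group during routine denaturing gel purification, apparently almost completely. The remaining aminoimidazole is 10 Da lighter than the intact adduct, so the existing channel cannot record it.

Work through these checks before repeating the preparation.

1. Add a channel at m/z 296.1 and reinject. This is the essential correction. Monitor all three calculated ions: 296.13 for the deformylated product, 324.13 for the formamide and 306.12 for the intact adduct. Adding only the formamide will probably give another empty trace.

2. Do not treat the UV trace as independent evidence of failure. The product appears to absorb weakly at 260 nm and can hide under guanosine, leaving reduced adenosine as the only visible sign.

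3. Obtain masses for undigested RNA from a fresh crude reaction, the purified batch and an unmodified control. Expect +38 Da before the gel and +28 Da afterwards, with the +56 Da intermediate unlikely to remain. This pattern needs no explanation by dimethylation or formylation.

4. React a little purified RNA with biotin azide under copper catalysis. A gel shift confirms the alkyne, which survives the ring chemistry.

5. If some signal persists at 306.1, check its retention time against N1, N6 and 2′-O standards, because those isomers are stable.

Take care when adapting the assay. N3-methyl and N3-allyl adducts convert only partly and need channels for all three forms. Propargylated 1-deazaadenosine and 7-deazaadenosine stay at +38 Da, although the former also depurinates. The pathway is inferred, and its rate and the responsible purification step are unknown, so retain all three channels for other workups.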